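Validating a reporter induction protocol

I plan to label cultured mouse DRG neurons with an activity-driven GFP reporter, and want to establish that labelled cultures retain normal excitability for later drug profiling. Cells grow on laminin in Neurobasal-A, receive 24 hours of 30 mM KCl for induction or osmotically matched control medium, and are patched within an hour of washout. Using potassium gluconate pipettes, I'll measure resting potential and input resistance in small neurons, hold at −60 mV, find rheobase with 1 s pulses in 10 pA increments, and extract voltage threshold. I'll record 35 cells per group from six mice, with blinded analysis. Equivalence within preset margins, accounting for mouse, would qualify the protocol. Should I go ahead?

A day in 30 mM KCl gives these neurons sustained depolarisation and calcium entry. That drives the reporter, but it can also provoke compensatory changes in ion channels. So we should ask whether a culture could pass every equivalence margin and still mislead us during drug profiling.

Osmotic stress is covered by the matched medium. Residual potassium should clear quickly with washing, and lingering depolarisation would show in resting potential. The gluconate junction potential shifts both groups alike. Holding at −60 mV could mask the effect of a resting potential change, but we measure that separately. Patching within an hour leaves little time for recovery, making this a demanding test of adaptation, although it describes only that window.

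Now consider where the stimulus stops. Resting potential and input resistance describe the silent cell, while rheobase and voltage threshold describe its first spike. Nothing tells us whether it can keep firing. In small DRG neurons, sustained firing depends on sodium channel availability and recovery, including Nav1.8, and on potassium currents recruited during a train. These can change with little movement in threshold. A treated cell could therefore fire its first spike at the normal current, yet give only one or two where a control gives a train. We would call them equivalent, then profile drugs, particularly use-dependent blockers, against an already suppressed baseline. After such prolonged depolarisation, that is a plausible outcome.

I would go ahead with one change: continue the 1 s steps beyond rheobase, to about two, three and four times its value, and make repetitive firing part of the equivalence decision, with preset margins for spike counts and the proportion of cells firing repeatedly. This adds roughly a minute or two per cell. I cannot be sure induction will suppress firing, but I am confident the current measurements risk missing it.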